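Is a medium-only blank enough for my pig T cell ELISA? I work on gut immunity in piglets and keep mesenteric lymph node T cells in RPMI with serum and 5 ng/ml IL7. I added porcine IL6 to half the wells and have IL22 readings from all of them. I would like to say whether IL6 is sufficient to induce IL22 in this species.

**Best answer:** No, because your treated wells received two cytokines. IL7 can boost the IL6 response without raising the blank, so subtraction cannot remove its contribution. The evidence comes from one mouse line, so test it in pigs.

Wash the cells, then run vehicle and low and high IL6 doses, each with and without IL7. Compare (both − IL7 only) with (IL6 only − vehicle). The second difference addresses sufficiency, and a reproducibly larger first difference suggests synergy. Recalculate per viable cell and include a positive control, since cells failing without IL7 can mimic that pattern.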